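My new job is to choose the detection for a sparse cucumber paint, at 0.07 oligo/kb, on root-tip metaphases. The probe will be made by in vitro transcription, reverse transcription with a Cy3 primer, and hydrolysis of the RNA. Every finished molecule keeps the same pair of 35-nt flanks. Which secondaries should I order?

I am labelling through tags, so I need to count the kinds that actually reach the slide. A duplex probe brings a complementary version of each, which is easily overlooked. That is why a PCR product needs four secondaries, both flanks and both reverse complements, denatured along with it. Two would leave half its sites vacant.

Reverse transcription, however, makes DNA of one polarity, and hydrolysis removes its template. My probe will have no partner strand, so there are just two sites to fill.

I will order the usual two secondaries, complementary to the flanks of the finished DNA and carrying Cy3 at both ends, and hybridize them with the probe.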